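Immunogold labelling is meant to show where a protein lies, by marking it with antibodies carrying gold beads. In the kidney's dense basement membrane, very few beads may appear even though a cell-surface control labels well. The bulky conjugates probably cannot enter the matrix easily. An extra, unconjugated bridging antibody can improve labelling.

The general point is that success on an exposed target says little about a buried one, which will tend to be undercounted.

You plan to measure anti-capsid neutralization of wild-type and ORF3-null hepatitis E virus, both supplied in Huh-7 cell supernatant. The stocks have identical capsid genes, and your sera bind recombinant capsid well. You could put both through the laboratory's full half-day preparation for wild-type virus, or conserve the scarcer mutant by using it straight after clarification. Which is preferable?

The shortcut takes access for granted, so match the parts:

| Part | Kidney section | Virus assay |
|---|---|---|
| Probe | Gold conjugate | Serum antibody |
| Target | Matrix protein | Capsid |
| Suspected obstacle | Dense matrix | Lipid envelope |
| False reassurance | Surface control | Recombinant capsid |
| Error | Protein seems scarce | Mutant seems resistant |

The remedies differ, because a bridging antibody cannot cross a sealed membrane.

Choose the full preparation, and make sure that it strips the envelope. An ORF3 knockout does not guarantee naked virus: PLC/PRF/5 cells release it plentifully, enveloped and hidden from anti-capsid antibodies. Release depends on the producer line, so for Huh-7 this remains a suspicion to test.

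Treat both stocks with 1% sodium deoxycholate for 2 hours at 37°C, ultrafilter at 50 kDa, and dose by focus-forming units measured afterwards. Compare treated and mock-treated mutant on iodixanol gradients and against a known positive serum. Omit detergent in future only if the untreated mutant is already dense and equally neutralizable.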